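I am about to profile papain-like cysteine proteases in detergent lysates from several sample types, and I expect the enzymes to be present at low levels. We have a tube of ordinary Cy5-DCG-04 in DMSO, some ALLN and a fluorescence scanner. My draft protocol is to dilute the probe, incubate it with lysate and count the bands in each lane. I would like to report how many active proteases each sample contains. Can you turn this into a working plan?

Your draft needs one extra hour at the start. Ordinary Cy5-DCG-04 carries an ethyl ester, which lysates may not remove efficiently. In that form it can label so many other proteins that your count is inflated and faint proteases are buried. ALLN reveals which bands are background but leaves them on the gel.

1. Just before labelling, make the free acid by holding 100 µM probe in 10 mM NaOH and 10% DMSO for one hour, dark and at room temperature. Do not extend this, as the probe can degrade.
2. Meanwhile, bring the lysates to pH 5.5 with 50 mM sodium acetate and add 2 mM DTT. Pretreat half of each with 10 µM ALLN for 30 minutes.
3. Dilute the probe 100-fold into each reaction. The buffer absorbs the resulting 0.1 mM NaOH.
4. After an hour in darkness, heat in reducing SDS buffer, run and scan. Score only ALLN-sensitive bands.

Support for the improvement is only qualitative. Include untreated probe, with and without ALLN, at equal protein loads for each new sample type.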